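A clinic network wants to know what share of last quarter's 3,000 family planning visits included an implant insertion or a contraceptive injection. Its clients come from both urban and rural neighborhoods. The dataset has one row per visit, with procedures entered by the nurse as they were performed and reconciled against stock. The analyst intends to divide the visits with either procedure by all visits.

Let p be the true share and r the probability that a true case is recorded. Without false positives, the observed share is rp.

When women must volunteer their methods, r can fall to about half even for implants and injectables, so naming each method can double reports. That effect is inconsistent across settings, and anyone running interviews should check it locally.

These entries, however, were made during the procedure and matched to stock. Nobody had to volunteer anything, so r is essentially one and the observed share estimates p. Divide the qualifying visits by 3,000 as planned.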